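On a quick reading, I'd have concluded that USER II can go straight into a finished DNA ligation, since this enzyme mix cuts free hairpin adapter well in ligation buffer. Yet it cuts little of the real product until that is purified. Some carryover probably inhibits it, though which is unknown.

Caterpillar secretions teach something similar. They trigger peroxide production in rice leaves while suppressing the light that reports it, so the response looks absent. In each case, a tidy control works, probably because it lacks the sample's other contents.

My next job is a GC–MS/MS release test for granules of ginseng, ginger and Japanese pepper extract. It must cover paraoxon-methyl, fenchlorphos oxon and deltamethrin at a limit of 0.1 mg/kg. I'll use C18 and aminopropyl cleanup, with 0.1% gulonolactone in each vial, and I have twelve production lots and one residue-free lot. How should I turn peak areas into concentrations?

My injections will carry passengers too. Herbal constituents are my ligation leftovers or secretions, and a solvent curve would be my misleading control. If the signal is suppressed, I could release granules that exceed the limit.

In this matrix, the two oxons can indeed read about half against solvent standards, even with gulonolactone in both, where I'd have expected enhancement. Unlike the other cases, my own additive may be a partner in the interference. Still, it improves deltamethrin, so I can't simply drop it for everything.

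I'll calibrate in cleaned extract of the residue-free lot, and compare with solvent standards and pre-extraction spikes in triplicate, with and without protectant. For each analyte, I'll choose conditions giving 70–120% recovery and an RSD of at most 20%, then verify them with an independent spike at 0.1 mg/kg.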